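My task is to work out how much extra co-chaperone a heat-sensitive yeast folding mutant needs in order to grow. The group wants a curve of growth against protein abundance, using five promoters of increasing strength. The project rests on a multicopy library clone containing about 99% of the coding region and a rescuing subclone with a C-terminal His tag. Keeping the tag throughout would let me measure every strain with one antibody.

Which 1% is missing? If it includes the stop codon, ribosomes continue into the plasmid, and I must treat that clone as a mutant allele. A His tag could reproduce the effect of that changed ending. I might then draw a convincing dose curve even though the natural protein gives no rescue at all, and my blots would never warn me.

Before building five strains, I need junction reads from both sides and a translation showing exactly which residues were lost and gained. I also need the entire wild-type gene without a tag, carried in the same backbone with its native promoter and 3′ UTR. I will spot that together with the library clone, His subclone and bare vector at the restrictive temperature.

Similar rescue would justify the promoter series. No rescue would send me to reconstruct the library protein with those same regulatory sequences. If that works, I can titrate it, labelling the curve with the exact allele. If that also fails, I need to revisit the rest of the insert and the regulatory DNA it lacks.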